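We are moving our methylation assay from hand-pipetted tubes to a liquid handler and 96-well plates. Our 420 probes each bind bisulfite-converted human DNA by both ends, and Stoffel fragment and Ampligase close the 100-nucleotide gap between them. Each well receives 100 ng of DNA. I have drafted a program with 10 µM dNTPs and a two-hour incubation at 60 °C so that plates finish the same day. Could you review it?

Reprogram it for 5–50 nM dNTPs and 16 hours at 50 °C. Polymerase kinetics favor more nucleotide, but correct circles compete with empty and chimeric ones, so more can mean fewer inserts. Results differ between labs, so check on your robot by crossing 5, 50 and 500 nM with 50 and 53 °C, using the full panel. Sequence these wells, since empty circles also raise library concentration. Among conditions with high insert fractions, take the one covering the most targets. Expect only about half of an unbalanced panel to be usable.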